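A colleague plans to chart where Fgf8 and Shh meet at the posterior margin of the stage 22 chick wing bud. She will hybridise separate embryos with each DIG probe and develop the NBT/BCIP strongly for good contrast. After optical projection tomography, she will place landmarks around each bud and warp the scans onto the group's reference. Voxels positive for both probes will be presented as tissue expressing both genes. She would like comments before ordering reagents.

The Fgf8 detection and the final inference both need changing. Fgf8 is restricted to the apical ectodermal ridge, but darkly stained buds processed this way give a map that reaches into the Shh-expressing mesenchyme. Her figure would show a shared territory there for genes that sit in different tissues. One possible reason is that dense precipitate blocks the autofluorescence outlining the ridge, where she needs to place landmarks.

She should order a peroxidase-linked anti-DIG antibody and an Alexa Fluor 568 tyramide kit for Fgf8. The kit protocol applies, with larger volumes for whole embryos, and the fixative should contain no glutaraldehyde, so that autofluorescence stays low. Tyramide maps hold the signal closer to the ridge.

She should also reserve stage-matched embryos for sectioning, since warped scans do not reliably distinguish an epithelium from the tissue touching it with either detection method.

I recommend going ahead with tyramide, using the maps to choose where to cut, and basing any statement about coexpression on in situ hybridisation of sections through the posterior margin.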